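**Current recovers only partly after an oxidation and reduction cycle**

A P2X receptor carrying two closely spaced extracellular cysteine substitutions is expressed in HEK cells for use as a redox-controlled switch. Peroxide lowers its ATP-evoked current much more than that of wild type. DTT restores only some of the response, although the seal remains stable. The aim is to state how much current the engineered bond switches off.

**Possible cause:** Peroxide may be pushing an unbonded cysteine into an oxidation state that DTT cannot undo. If this inhibits the receptor, correcting against wild type alone makes the switch look stronger than it is.

**Diagnosis:** Treat wild type and each single mutant with 0.045% peroxide for three minutes, buffer for one and 10 mM DTT for two. A lasting extra deficit in either mutant indicates a side reaction.

**Remedy:** On fresh cells, substitute 1 µM copper sulfate for about 40 seconds, which can link the thiols without harming controls. Test wild type first, because copper modulates some P2X receptors and the dose derives from just one ENaC pair. Continue with both singles and the double. Confirm that the double's response withstands washout and reverses after one minute of DTT. If DTT alone affects only the double, reduce and wash it beforehand.

**Calculation:** Choose the reagent that affects controls less. Define R as blocker-sensitive current afterward divided by its starting value. Assuming independent effects, linking removes roughly 1 − (R_double × R_wildtype) / (R_single1 × R_single2) of whole-cell current.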